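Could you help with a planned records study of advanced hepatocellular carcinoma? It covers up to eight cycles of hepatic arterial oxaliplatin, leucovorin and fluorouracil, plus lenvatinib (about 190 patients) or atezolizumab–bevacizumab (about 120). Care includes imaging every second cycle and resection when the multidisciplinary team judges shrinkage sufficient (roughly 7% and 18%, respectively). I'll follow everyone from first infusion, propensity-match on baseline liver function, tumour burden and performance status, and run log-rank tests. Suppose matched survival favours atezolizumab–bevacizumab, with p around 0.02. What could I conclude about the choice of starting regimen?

The difference in resection, 18% against 7%, deserves thought, because eleven extra resections per hundred patients could noticeably improve survival. However, surgery follows the starting regimen and depends on the shrinkage it produces. If one regimen makes more tumours resectable, that is part of its benefit. It would mislead only if teams applied substantially different surgical thresholds, which your shared imaging and review pathway doesn't suggest. Keep resected patients in without censoring or adjusting for surgery, since either would remove part of the effect and introduce selection bias.

The more credible limitation is who received each regimen. Bleeding risk, ability to pay and treatment year can affect both choice and survival, and your matching captures these only partly. A moderate imbalance could matter at p around 0.02, so check varices, portal vein invasion and calendar period.

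You could conclude that, among comparable patients receiving this arterial chemotherapy, starting with atezolizumab–bevacizumab was associated with longer survival than starting with lenvatinib, including any benefit from subsequent surgery. Report the hazard ratio and confidence interval, with resection as a secondary outcome. That is reasonable observational support for the starting strategy, though it doesn't tell you how much of the advantage comes through resection.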